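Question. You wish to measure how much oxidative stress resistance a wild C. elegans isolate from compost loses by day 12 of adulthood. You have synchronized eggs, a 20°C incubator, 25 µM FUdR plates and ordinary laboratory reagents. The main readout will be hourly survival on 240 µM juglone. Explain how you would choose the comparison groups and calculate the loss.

Model answer. A loss is a distance from a high point, and the timing of that point has not been given. Traits can strengthen before they weaken, so substituting the earliest value can shrink the loss or reverse its sign.

Using day 1 here could make the isolate seem to improve with age. Juglone resistance can peak near day 3, with day 1 adults surviving worse than day 12 adults. Higher uptake in the young is one untested explanation. Because laboratories obtain different age patterns, this isolate's must be checked directly.

I would stagger cohorts to test days 1, 3, 5, 8 and 12 together on one fresh batch, noting hours since the final molt. Each age would have at least three biological replicates of twenty worms. I would cross-check with paraquat and heat, calling any juglone-only reversal assay-specific, and report the drop from the observed maximum to day 12.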